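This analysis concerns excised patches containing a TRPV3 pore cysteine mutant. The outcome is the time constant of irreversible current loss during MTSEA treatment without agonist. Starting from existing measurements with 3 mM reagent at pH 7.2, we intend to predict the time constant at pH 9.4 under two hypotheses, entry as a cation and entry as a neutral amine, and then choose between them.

Predictions will use τ = τmin × (1 + K/C), because slow cysteine exposure may cap the rate. Near that cap, tenfold less active reagent can mean only twofold slowing, and multiplying by the thiolate increase is unjustified.

Since saturation is unestablished here, both 3 and 0.1 mM will be tested at each pH. The cation's share is 1/(1 + 10^(pH − 8.5)), and the remainder is neutral. Under each hypothesis, fitting τ against 1/C gives τmin as the intercept and K as slope over intercept. The preferred hypothesis must place all conditions, correctly ordered, on one ascending line.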